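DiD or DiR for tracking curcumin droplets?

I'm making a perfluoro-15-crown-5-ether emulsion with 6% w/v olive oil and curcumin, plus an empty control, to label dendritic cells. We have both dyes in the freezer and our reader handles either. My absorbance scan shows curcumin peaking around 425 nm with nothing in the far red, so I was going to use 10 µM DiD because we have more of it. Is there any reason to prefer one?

Start with DiR. Curcumin tends to suppress DiD's signal inside these droplets while leaving DiR about the same, and your scan cannot reveal that. With DiD, your loaded emulsion would probably be dimmer, mimicking poor labelling.

This hasn't been widely tested, so confirm it. Make loaded and empty emulsions with identical oil, cosolvent and processing, resuspend, and read matching dilutions at fixed gain (750/780 nm for DiR, 644/665 nm for DiD). Divide the blank-subtracted loaded signal by the blank-subtracted empty signal, and keep the dye that gives 1 within batch-to-batch variation.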